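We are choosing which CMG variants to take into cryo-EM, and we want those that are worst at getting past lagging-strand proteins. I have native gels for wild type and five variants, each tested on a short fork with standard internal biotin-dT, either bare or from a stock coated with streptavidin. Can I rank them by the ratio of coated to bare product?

That ranking could select variants that load poorly on crowded DNA yet bypass normally. Precoating alone can cost about half the product, apparently at the loading step. Streptavidin also drops off standard biotin-dT in duplexes, though it persists on single strands, so some forks may have lost their obstacle.

Before committing microscope time, repeat the panel with traptavidin, verifying that it survives a free-biotin challenge on the duplex without helicase. Preload each variant using ATPγS, add traptavidin, then start with ATP and excess biotin. Rank the variants on those new ratios.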